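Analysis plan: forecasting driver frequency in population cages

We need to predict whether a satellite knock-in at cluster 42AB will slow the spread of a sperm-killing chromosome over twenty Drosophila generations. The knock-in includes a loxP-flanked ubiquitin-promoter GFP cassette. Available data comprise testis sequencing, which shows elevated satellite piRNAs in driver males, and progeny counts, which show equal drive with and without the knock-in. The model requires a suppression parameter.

We will estimate suppression only after deleting GFP. Entering zero now could build a false negative into every simulated generation, because a strong promoter within a cluster may leave small RNAs abundant but ineffective. Support for this is limited to one construct, so we will test ours directly.

We will excise with Cre, breed Cre away, and verify by PCR that the satellite remains without GFP. Parental, GFP-bearing, excised and unmarked empty-insertion lines will share a background, and testis sequencing will cover both satellite and 42AB output.

For ten or more sires per line, the model input will be D/(D + wN), with D driver offspring, N non-driver offspring, and w the driver to non-driver ratio from heterozygous females. Marked and excised alleles will receive separate forecasts.

We will also boost the endogenous satellite. Kipferl loss, which affects other repeats too, will qualify as support only if replicated sequencing confirms increased satellite piRNAs in these males' testes. If the excised allele overexpresses without suppressing, we will model no suppression for that dose and haplotype alone.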